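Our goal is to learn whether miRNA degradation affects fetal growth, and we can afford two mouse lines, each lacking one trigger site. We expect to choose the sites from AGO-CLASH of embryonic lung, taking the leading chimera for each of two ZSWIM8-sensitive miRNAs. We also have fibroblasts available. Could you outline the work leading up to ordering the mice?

The growth experiment depends on deleting real triggers, and the leading chimera may not be one. Among conserved, well-paired sites in embryonic tissue, abundance is a weak predictor of degradation in fibroblasts.

Prepare probe-enriched libraries for both miRNAs. Search UTRs and noncoding RNAs for perfect seed matches followed by at most seven mismatches in a row, with six or more contiguous pairs in the miRNA's last 13 bases. Require positive vertebrate phyloP in each paired block. Carry forward three expressed sites per miRNA with the most negative energy against the 3′ region, regardless of reads. This is a reasonable default without a demonstrated edge. Since the value of counts varies among labs, check your known triggers, and give counts some weight if those rank high.

In fibroblasts, require two CRISPR interference guides each to lift the miRNA but not its passenger. Then excise 100–300 base pairs around the site, looking for more miRNA and a smaller effect of ZSWIM8 loss.

Either miRNA may yield nothing, so line up alternatives, and order mice only for confirmed sites.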